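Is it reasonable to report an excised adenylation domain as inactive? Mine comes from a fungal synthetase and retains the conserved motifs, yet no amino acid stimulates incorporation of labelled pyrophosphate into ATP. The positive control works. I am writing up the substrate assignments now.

Not yet. That readout depends on the reverse reaction, which a functional domain may barely perform. Test forward activity by trapping the adenylate: leave enzyme, ATP, magnesium and each candidate overnight with 150 mM hydroxylamine at pH 8. Acidic ferric chloride then colours any hydroxamate formed. Read the cleared samples at 540 nm, subtract matching enzyme-free blanks and look for signals above the no-amino-acid control.

Follow up by weighing the intact, loaded carrier construct by mass spectrometry. Should it gain several residues, cut substrate and ATP to around two per protein to see the single addition.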